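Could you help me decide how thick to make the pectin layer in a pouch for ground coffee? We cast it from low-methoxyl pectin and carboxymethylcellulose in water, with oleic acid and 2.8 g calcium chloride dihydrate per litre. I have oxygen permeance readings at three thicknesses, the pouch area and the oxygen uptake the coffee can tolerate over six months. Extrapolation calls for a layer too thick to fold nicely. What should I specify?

Recast with 3.56 g anhydrous calcium propionate per litre in place of the chloride before you specify any thickness. The calcium content stays the same, but the material may pass less oxygen.

Your extrapolation describes a film probably cast near pH 3.5, because calcium chloride acidifies pectin to about its pKa. Propionate raises that to roughly 4.8. The likely advantage is that nearly all the pectin carboxyls, instead of half, then carry the charge needed for crosslinking.

Verify that the cooled solution reads pH 4.4–5.0, and prepare several films with each salt. This check matters because experience elsewhere is inconsistent, and the support comes from dry testing. Measure at the humidity the layer will actually meet, then multiply each permeance by its thickness to obtain permeability, P.

The minimum thickness is P × A × Δp × t / Q, where A is area, Δp is the oxygen partial pressure difference, t is storage time and Q is allowable uptake in moles. Any fall in P reduces that thickness proportionally. The pouch will still need a separate moisture barrier.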